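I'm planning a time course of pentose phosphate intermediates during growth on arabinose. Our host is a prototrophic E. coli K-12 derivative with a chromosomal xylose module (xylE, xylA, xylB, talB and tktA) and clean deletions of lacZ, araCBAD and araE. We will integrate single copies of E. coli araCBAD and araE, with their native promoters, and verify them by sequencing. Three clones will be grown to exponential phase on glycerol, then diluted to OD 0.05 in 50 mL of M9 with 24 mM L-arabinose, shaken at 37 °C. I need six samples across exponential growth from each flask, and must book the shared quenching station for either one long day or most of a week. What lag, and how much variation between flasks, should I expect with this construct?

Restoring the arabinose genes should give nearly wild-type growth, unless some step between uptake and central metabolism remains broken.

Glycerol-grown cells will start uninduced, but with little catabolite repression and no stationary-phase recovery to make. Induction depends on arabinose entering through basally expressed transporters, which can split a population into induced and uninduced cells at micromolar concentrations. At 24 mM, essentially all should induce promptly. AraE is restored, and araFGH is not among the deletions.

Inside, AraA, AraB and AraD convert arabinose to xylulose 5-phosphate. Ribulose 5-phosphate in its L form is toxic if AraD is lacking, but a sequenced, single-copy native operon should preserve the normal enzyme balance. The integration site may shift expression modestly.

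The carbon then needs transketolase and transaldolase. If the module held the only talB and tktA copies and required xylose for expression, growth could stall here. However, neither native gene is listed as deleted, so both should be available regardless of the module. The lacZ deletion is irrelevant, and prototrophy covers growth in M9. No step appears to need a new mutation, which is what would produce lags of days and widely scattered flasks.

Supply is adequate, since 24 mmol/L × 0.150 g/mmol gives 3.6 g/L, enough to grow well beyond OD 1. Going from OD 0.05 to 0.8 is a sixteenfold rise, or four doublings. At an assumed 1 to 1.5 hours each, that takes 4 to 6 hours after the lag.

Book one long day. Expect a lag of roughly half an hour to two hours, with the three flasks within about an hour of one another. Those timings are estimates, but confidence that the run fits in a day is high. Take the six samples by OD, between about 0.15 and 0.8, so that the first falls after the induction transient.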